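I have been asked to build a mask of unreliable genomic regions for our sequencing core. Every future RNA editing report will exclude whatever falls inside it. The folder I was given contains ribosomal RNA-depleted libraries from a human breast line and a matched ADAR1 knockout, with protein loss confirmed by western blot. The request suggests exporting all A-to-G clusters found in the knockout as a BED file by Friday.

That export would be safe only if these cells had stopped editing. They presumably still have ADAR2, which can hold Alu clusters at nearly half their usual level across many transcripts. Its targets are largely intronic, and these libraries include introns. I could end up hiding real editing from every future customer.

I need to request an ADAR1/ADAR2 double knockout. Then I will take the parental clusters and recount G/(A+G) at their reference adenosines in each genotype. Only well-covered clusters that stay essentially unchanged in the double belong in the mask. Anything losing at least 85% there is accepted editing, whatever the single knockout shows. Partial losses and poorly covered regions get flagged but stay unmasked.

Other groups disagree about the size of this residual, so I should check ours today. I will call the existing knockout independently and see whether editing-type clusters outnumber C-to-T and G-to-A controls.

Friday's provisional mask will contain only regions with demonstrable genomic variants or misalignment. I will list the other survivors as unresolved.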